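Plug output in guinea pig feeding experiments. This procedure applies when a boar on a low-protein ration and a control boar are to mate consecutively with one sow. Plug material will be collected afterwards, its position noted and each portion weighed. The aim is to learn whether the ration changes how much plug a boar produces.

1. Do not assign portions by position. In bank voles, split mixed plugs have both males' protein in the cervical portion and only the second's behind. My own reading is that the deposits stick together and tear elsewhere. Guinea pigs need not behave alike, so check.
2. To distinguish the boars, feed one his ration with half its lysine carbon-13 labelled for at least 40 days, leaving his rival's unlabelled. Verify complete labelling in single matings.
3. Digest both ends of every portion with trypsin. Include whole plugs, since intactness does not establish single origin.
4. Measure an abundant single-lysine plug peptide's heavy (H) and light (L) signals by mass spectrometry, and cross-check others. H / [0.5(H + L)] is the labelled boar's share of sampled protein only, so do not use it to divide the weight.
5. Report how many plugs are mixed and omit them from per-boar weights, since they have no single owner.
6. Check seminal vesicle mass against plugs from single matings after at least seven days' rest. If it tracks plug weight on both rations, use it as your index. Otherwise, compare the single-mating plugs.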